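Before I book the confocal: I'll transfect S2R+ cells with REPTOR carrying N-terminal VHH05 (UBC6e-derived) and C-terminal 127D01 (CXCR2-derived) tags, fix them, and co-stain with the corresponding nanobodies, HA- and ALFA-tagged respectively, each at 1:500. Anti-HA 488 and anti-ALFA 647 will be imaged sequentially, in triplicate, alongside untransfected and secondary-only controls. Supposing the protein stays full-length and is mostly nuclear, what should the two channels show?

I'll start with the fixative, which I assume is formaldehyde. Besides holding REPTOR in place, it modifies lysines and crosslinks neighbouring proteins, so it could mask either tag. It would have to hide most copies to abolish the signal from an overexpressed protein, which is unlikely for short terminal peptides after an ordinary brief fixation. The detergent must then open the cells to the nanobodies and the larger detection antibodies. Routine Triton permeabilisation gives nuclear access while crosslinked REPTOR stays put, so I expect at most a difference in brightness.

Next I wonder whether each nanobody could bind the other's tag, giving overlap without independent detection. Untransfected and secondary-only wells wouldn't reveal that. However, the nanobodies recognise unrelated peptides from different proteins, and cross-binding would have to survive dilution and washing at a level comparable to the intended interaction. I see no reason to expect that. HA and ALFA are likewise distinct, so each detection reagent should find only its own nanobody. Singly tagged constructs would formally demonstrate specificity, but they wouldn't alter my prediction.

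Finally, could the reagents stain something else? The epitopes come from mammalian proteins, so I expect little endogenous binding in Drosophila cells, and the untransfected wells will reveal any, along with stickiness at 1:500. The 488 and 647 dyes are well separated and imaged sequentially, so bleed-through should be negligible.

I expect both channels to show the same mostly nuclear pattern in the same transfected cells, with any weaker cytoplasmic signal also shared. Their intensities should rise and fall together from cell to cell, although absolute brightness will differ with affinity, dye and detector settings. Untransfected neighbours and the control wells should show only background. I would go ahead and book the confocal, with permeabilisation included and DAPI added to mark the nuclei.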